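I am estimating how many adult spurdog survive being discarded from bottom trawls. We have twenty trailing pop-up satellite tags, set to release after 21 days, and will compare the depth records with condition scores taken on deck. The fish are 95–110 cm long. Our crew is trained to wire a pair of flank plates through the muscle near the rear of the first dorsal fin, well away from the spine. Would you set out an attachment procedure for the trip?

Wires holding a towed tag migrate through a spurdog's thin dorsal muscle slowly, and the resulting losses tend to come after about six to seven months. That is why year-long deployments call for a front wire through the cartilage at the base of the first dorsal spine. Your tags release after 21 days, long before this should matter, so use the muscle placement your crew already knows.

1. Assemble a kit for each fish with two plastic plates of roughly 45 × 10 × 2 mm, silicone pads 3 mm thick, 0.8 mm stainless steel wire and 1 mm braided nylon for the harness.
2. Rehearse on a dead spurdog of similar length from the catch, and open it to confirm that both needle tracks clear the vertebral column.
3. On each live fish, place the plates over their pads on opposite flanks, below the rear part of the first dorsal fin.
4. Pass two hollow needles straight across through the muscle, parallel and spaced to match the holes. Feed the wires through, withdraw the needles and fasten the plates.
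5. Leave enough harness for the tag to ride free of the fin, with little slack that could snag.
6. Release the fish promptly and note the handling time, because extra time on deck can affect the survival you are measuring.
7. Sort any records that end early by cause. A descent followed by a constant-depth release can indicate death, whereas recaptures and sensor faults need their own categories. Treat tags that never report as unknown fates.
8. Collect surfaced tags when practical. If one came up early still carrying its plates and harness, suspect that the mount pulled out, and do not count that alone as a death. Look at the wire sites on any fish caught again.

Nothing in this schedule requires moving the plates forward or retraining the crew.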